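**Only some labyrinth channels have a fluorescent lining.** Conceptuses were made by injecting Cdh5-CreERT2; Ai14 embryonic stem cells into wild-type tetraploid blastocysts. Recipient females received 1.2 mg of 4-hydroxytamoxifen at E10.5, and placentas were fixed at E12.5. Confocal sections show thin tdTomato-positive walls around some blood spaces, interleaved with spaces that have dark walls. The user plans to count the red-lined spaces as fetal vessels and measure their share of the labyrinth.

**Assessment.** This appearance is expected, and the plan is sound.

A red lining is misleading when the whole conceptus carries the driver and reporter. In that case, an E10.5 pulse labels sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast layer I, leaving MCT4-positive layer II unlabeled. Both circulations then have fluorescent borders, and telling them apart calls for both syncytial markers and an endothelial stain.

Here the trophoblast comes from the wild-type tetraploid host, so it has neither Cre nor Ai14. The injected stem cells supply the embryo and extraembryonic mesoderm, including the allantois that builds the fetal placental vessels. Host trophoblast cannot make tdTomato even if it expresses Cdh5, and no extra work is needed to separate its signal.

**Procedure.**

1. Choose sections at regular intervals through each placenta, and sample labyrinth fields without regard to their brightness.

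2. Acquire all images with the same settings, avoiding saturation. Set the background threshold with reporter-negative tissue, since red blood cells can autofluoresce.

3. Outline the labyrinth, leaving out the junctional zone, chorionic plate, folds, and tears.

4. Trace each space enclosed by a thin red wall as a labeled fetal vessel. Round fluorescent cells within a lumen are likely to be labeled blood cells and should not be counted as separate vessels.

5. Divide the summed area of the traced profiles, including their lumens, by the labyrinth area sampled.

6. Make the routine efficiency check for an inducible driver. Stain a few sections for CD34 or Endomucin, and divide red, marker-positive endothelial cells by all marker-positive endothelial cells. Most should be labeled. Any vessels that escape labeling will make the estimate somewhat low.

7. Average the fields to give one value per placenta, and record which recipient carried it.

**Reporting.** Give the result as the labeled fetal vessel area fraction, with labeling efficiency alongside it.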